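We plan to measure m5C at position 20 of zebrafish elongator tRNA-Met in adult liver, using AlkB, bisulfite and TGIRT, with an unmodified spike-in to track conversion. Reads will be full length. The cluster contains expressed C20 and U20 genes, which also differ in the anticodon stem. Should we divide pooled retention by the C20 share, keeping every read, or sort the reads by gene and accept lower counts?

Failed conversion is the usual fear, but your spike-in will reveal a poor bisulfite reaction. I'd look harder at the fact that one number will summarise unlike molecules, some of which are assumed to contribute nothing.

Scaling up for such members works only if they really are silent. If they can give the positive readout by another route, their contribution is credited to the others and then multiplied by the correction.

Your supposedly silent members are the U20 transcripts. That uridine probably carries acp3U, which survives AlkB, and TGIRT often inserts G opposite it, so the read shows C. If half the transcripts had U20 and half of those were misread, you would get 25% retention with no methylation at all. Division would turn that into a report of 50% m5C.

So sort the reads, because U20 members can create retention as well as dilute it. Split the RNA into untreated, AlkB-only and AlkB-plus-bisulfite libraries. Assign reads by the anticodon stem, using differences that remain visible after conversion. Never assign them by position 20, where a misread U passes for the C variant. In the AlkB-only library, measure the C20 share, f, and the rate, e, at which U20 transcripts read as C. Call m5C only if retention persists in the independently assigned C20 reads or, should sorting fail, clearly exceeds (1−f)·e. Otherwise exclude the site and describe the signal as likely misincorporation at a modified uridine.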